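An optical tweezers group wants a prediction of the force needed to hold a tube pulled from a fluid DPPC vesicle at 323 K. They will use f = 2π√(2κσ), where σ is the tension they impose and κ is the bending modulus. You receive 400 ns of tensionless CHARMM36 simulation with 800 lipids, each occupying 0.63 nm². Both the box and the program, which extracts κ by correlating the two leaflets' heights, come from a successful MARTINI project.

**Question 1. Can this trajectory support the force prediction if it is extended?**

It cannot with this analysis. Leaflets share their undulations only below a decoupling wavevector qd, and the fit is restricted to q < 0.9qd. Switching from MARTINI to CHARMM36 lowers qd from about 1.1 to 0.82 nm⁻¹, so the cutoff becomes 0.74 nm⁻¹. The side length is L = √(Na/2) = 15.9 nm, where N counts lipids and a is their area. Listing q = (2π/L)√(i² + j²) for integer pairs gives 0.40, 0.56, 0.79 and 0.89 nm⁻¹. MARTINI admitted all four, but CHARMM36 admits two. Two points cannot determine κ, the tilt modulus κθ and qd, however well they are sampled.

**Question 2. How should you obtain κ?**

Build a box with at least four usable magnitudes. Regard 1,500 lipids as the minimum, and use 1,800 or more to approach 5% in κ. Allow upward of a microsecond, since all-atom long-wavelength motion is slow.

From the Fourier amplitudes of the upper and lower phosphorus surfaces, calculate C(q) = Re⟨h₊(q)h₋(q)*⟩. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] with all three parameters adjustable. Update the cutoff from the fitted qd and refit, enlarging the system if too few points remain. The recommended sizes are only lightly tested, so this recount is your check on them.

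**Question 3. What should you check before sending the force?**

Estimate the uncertainty from differences among equal-magnitude wavevectors and among fitting ranges. Expect some trade-off between κθ and qd. The moduli should be near 26 kT and 60 mN/m. MARTINI gives a somewhat higher κ and about double the κθ, so agreement with the old project is no test of convergence.

Convert κ using kT = 4.46 pN·nm and express σ in pN/nm to obtain f in piconewtons. Because f scales as √κ, a 5% uncertainty in κ contributes about 2.5% to the force.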